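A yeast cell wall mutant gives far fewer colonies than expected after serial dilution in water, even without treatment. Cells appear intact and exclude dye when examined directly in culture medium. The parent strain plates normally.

The mutant is probably lysing in the water, because a weak wall can't withstand the osmotic shock. Split one culture, dilute it in water, medium and 1 M sorbitol, hold for 20 minutes or your longest handling time, and plate each on YPD with and without 1 M sorbitol, alongside the parent.

1. If sorbitol or medium as diluent restores counts, it's dilution lysis. Use that diluent for both strains, mix gently and plate promptly. Check treated cells too, since treatment may change the loss, so normalizing to untreated counts needn't cancel it.
2. If only sorbitol plates help, the cells need osmotic support to form colonies, so keep it in the agar.
3. If neither helps, look for clumps or unseparated cells, which each give one colony. Try brief, gentle sonication, and check your expected number with a haemocytometer, since enlarged cells distort OD.

Give the plates two extra days too, in case colonies are simply slow.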